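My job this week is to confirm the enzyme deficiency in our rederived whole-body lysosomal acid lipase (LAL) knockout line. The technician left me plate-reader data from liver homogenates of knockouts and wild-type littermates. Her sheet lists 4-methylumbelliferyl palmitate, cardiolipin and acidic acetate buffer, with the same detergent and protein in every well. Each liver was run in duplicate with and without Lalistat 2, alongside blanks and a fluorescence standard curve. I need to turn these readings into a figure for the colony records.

Could this substrate mixture hide a deficiency? That happens when the substrate is dispersed with phosphatidylcholine alone. LAL then lacks the negatively charged phospholipid it needs, and other liver acid lipases can make a knockout look normal. Her mixture contains cardiolipin, which is negatively charged and is the usual activator in this fluorescent assay. The concern does not apply, so I can analyse the plate as it stands.

I will subtract the blanks, check that the readings lie within the standard curve, and convert fluorescence to nmol of product per hour per mg protein. After averaging the duplicates, I will subtract the Lalistat rate from the uninhibited rate to get one LAL value for each mouse.

The figure will show those values by genotype, with the mean difference and its confidence interval. I will record the resistant rates underneath. If the wild types have clear Lalistat-sensitive activity and the knockouts have essentially none, I will mark the line as deficient. No additional assay is needed.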